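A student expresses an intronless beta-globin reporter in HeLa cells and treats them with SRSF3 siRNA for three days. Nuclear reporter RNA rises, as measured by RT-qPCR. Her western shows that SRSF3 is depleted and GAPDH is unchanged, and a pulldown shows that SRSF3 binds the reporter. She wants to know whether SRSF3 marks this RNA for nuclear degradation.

1. Why is the usual blot of SRSF3 and a loading control insufficient?

It misses lost decay machinery. SRSF3 knockdown in HeLa also lowers the exosome adaptor NEXT, which could stabilize even an RNA that SRSF3 binds.

2. What should she add?

She should probe for the NEXT subunits RBM7, ZCCHC8 and MTR4, plus RRP40. The extent of loss is uncertain, so she should quantify against diluted control lysate.

3. What can she conclude if NEXT is reduced or unmeasured?

SRSF3 promotes turnover directly or indirectly. She should name NEXT loss as a possible explanation.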